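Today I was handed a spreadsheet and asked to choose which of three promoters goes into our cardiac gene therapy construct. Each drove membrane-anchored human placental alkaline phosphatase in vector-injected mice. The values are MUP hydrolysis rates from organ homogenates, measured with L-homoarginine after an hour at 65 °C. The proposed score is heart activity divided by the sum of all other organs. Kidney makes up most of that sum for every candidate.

That denominator is probably dominated by the mouse's own enzyme, since renal phosphatase activity can withstand both treatments. The score could simply reward the strongest promoter, however leaky.

I have no dependable published baseline, so I need several vehicle-treated kidneys assayed alongside ours, plus staining or reporter mRNA. Kidney enters the score, as treated mean minus vehicle mean, only if there is a clear excess that the independent readout supports. If those checks are unavailable, I will rank provisionally on the other organs and state that renal expression remains an open question for all three.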